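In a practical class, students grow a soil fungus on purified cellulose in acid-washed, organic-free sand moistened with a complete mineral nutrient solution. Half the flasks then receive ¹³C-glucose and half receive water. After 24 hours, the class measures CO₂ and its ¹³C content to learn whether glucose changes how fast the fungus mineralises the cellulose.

**When can partitioned CO₂ misrepresent decomposition?**

It can mislead when microbes respire added sugar while degrading organic matter for its nitrogen. Gross nitrogen mineralisation should then be measured too.

**Does that apply to these flasks?**

No. Cellulose contains no nitrogen, so its breakdown releases none for a ¹⁵N assay to detect.

**How should the class proceed?**

Using A for atom% ¹³C, they should calculate unlabelled CO₂ = total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control), then subtract the water control. A negative difference means less cellulose-derived carbon was respired.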